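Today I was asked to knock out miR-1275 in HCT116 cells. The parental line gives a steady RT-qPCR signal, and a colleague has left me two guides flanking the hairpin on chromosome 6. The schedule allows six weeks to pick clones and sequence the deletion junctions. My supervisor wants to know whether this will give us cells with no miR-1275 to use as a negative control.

A junction sequence will only tell me that the DNA was cut out. Like miR-4466, miR-1275 also matches transcribed ribosomal DNA, which older assemblies largely left out. Its match lies in a short transcript from the spacer promoter, and my guides will leave hundreds of those repeats intact.

I shouldn't assume failure, though. The repeats might contribute no mature RNA, and removing the chromosome 6 gene can abolish the RT-qPCR signal. That evidence is narrow and labs disagree, so I have to find out in HCT116.

I'll start by running the mature sequence, without hairpin flanks, against a telomere-to-telomere assembly and listing the hits as possible sources. Then I'll make the deletion and confirm every allele by sequencing.

The essential addition to the schedule is measuring mature miR-1275 in each clone beside the parent. My blank will be a synthetic RNA pool without miR-1275, since the clones can't vouch for themselves. If a clone falls to that blank, we have our control. If signal remains, I'll investigate the other sources and won't label the clone negative.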